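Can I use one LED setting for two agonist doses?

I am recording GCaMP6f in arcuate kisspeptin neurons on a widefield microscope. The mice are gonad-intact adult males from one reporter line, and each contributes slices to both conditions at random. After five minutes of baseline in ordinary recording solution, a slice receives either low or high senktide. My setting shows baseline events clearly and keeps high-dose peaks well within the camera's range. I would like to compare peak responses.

Keep that setting for both doses, with the same illumination, exposure and gain throughout. You have already checked it against your strongest stimulus.

Separate light levels can become necessary when comparing intact with gonadectomized mice. Removing the gonads can make these neurons severalfold brighter at rest, even with a constitutive promoter and no apparent increase in indicator protein or spontaneous event frequency. The evidence is limited, but it justifies piloting both groups in that design, because stimulation can push the brighter tissue into saturation.

Your males all have their gonads, and each supplies both conditions. The slices are also treated identically until after baseline, so there is no hormonal difference between the groups to shift their starting brightness.

Go ahead with the usual analysis. Subtract background, take F0 from event-free frames before senktide, and calculate (peak F − F0)/F0 for each cell. Compare doses while accounting for cells within slices and slices within mice. Continue your routine checks for bleaching and the occasional saturated cell.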